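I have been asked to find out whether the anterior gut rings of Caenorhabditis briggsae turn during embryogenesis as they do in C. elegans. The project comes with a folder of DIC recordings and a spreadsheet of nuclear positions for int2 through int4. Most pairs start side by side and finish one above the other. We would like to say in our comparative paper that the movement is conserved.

My claim concerns cells, but the spreadsheet describes only nuclei. In C. elegans, those can end up stacked inside cells that never turned, disguising an almost complete failure. I don't know how often that happens in briggsae, so I should compare nuclei and cell outlines in the same embryos.

I need gut membranes in one colour and all membranes in another. On transverse confocal reslices, I'll run a line through the ventral neurons and the hypodermis separating the dorsal muscles. If a ring's two cell contacts stay near that line, it has not rotated. If both move the same way around the gut until one cell is on top and the other underneath, it has. One wandering contact won't count, and I'll check that int2 has just two cells.

Conservation also means turning the same way, clockwise from the anterior. I'll follow the original right cell at roughly eight-minute intervals, starting before it moves. The elegans scoring window of 395–440 minutes is only a first guess, so these movies must establish timing and confirm my landmarks too.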